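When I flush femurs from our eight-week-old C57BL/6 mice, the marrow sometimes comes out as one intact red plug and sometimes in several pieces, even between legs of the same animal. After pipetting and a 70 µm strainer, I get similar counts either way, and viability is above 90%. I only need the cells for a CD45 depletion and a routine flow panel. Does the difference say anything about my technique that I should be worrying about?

No, there's nothing to worry about. Similar counts and viability above 90% are what matter, and you're breaking the plug up in the next step anyway.

Marrow is soft, and whether it slides out whole depends on small things like where you cut the ends, how snugly the needle sits and how quickly the first bit of buffer goes through. Those vary from bone to bone, even in the same mouse. A better sign of a complete flush is that the shaft turns from red to white. If it's still pink, flush again from the other end.

Carry on as you are, keeping the cells cold and rinsing the strainer with a few milliliters of buffer. For the depletion, count just before adding beads and set aside a little of the starting sample so you can check how well it worked. Expect a small yield, since the great majority of nucleated marrow cells are CD45 positive. Much of what remains will be erythroid, so Ter119 is useful in the panel.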